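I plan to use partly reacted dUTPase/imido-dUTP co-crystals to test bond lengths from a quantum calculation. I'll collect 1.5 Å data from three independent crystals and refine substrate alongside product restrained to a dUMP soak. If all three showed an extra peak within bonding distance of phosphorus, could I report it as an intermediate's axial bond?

Noise would be most people's objection, but recurrence in three crystals would dispose of it. All three fits, however, share an imposed structure, and a wrong structure skews the estimates made within it. A genetic model allowing one population expansion returns a plausible date even when there were two.

Your imposed structure is the soaked phosphate, which can relax away from the attack axis. Product formed in place can stay in its inverted pose without ordered metal or leaving group, though that's known from only one enzyme. Your “intermediate” bond might end at an ordinary product oxygen.

Get the product reference by letting identical co-crystals finish reacting. Don't top up the analogue, and sample beyond four days, until omit maps show monophosphate alone. Build that pose, refine it with substrate as two tetrahedra, and see whether the peak disappears.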